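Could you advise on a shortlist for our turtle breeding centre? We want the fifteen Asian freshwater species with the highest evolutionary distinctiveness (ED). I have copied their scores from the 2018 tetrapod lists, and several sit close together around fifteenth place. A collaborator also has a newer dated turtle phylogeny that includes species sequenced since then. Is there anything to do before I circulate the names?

Yes, find out which of your scores were imputed, including those far below fifteenth place. Those lists filled gaps with a hybrid method that can be accurate on average, yet many of its turtle values appear too high. Tree-derived scores are likelier to hold, so mixing the two could displace deserving species.

1. Start from your collaborator's entire phylogeny, keeping marine, terrestrial and non-Asian turtles.
2. Hold the molecular topology fixed and restrict each remaining unsequenced species to its genus or family. Generate complete dated trees, for example using PASTIS and MrBayes with a pure-birth prior.
3. Run picante::evol.distinct with type = "fair.proportion" on every tree.
4. Order species by median ED, then keep the Asian freshwater ones. Note how often each reaches your top fifteen.

The evidence for inflation is thin and labs' results differ, so verify it by plotting published scores (y) against yours (x), coloured by origin. Inflated values will lie above the 1:1 line. If tree-derived values also stray, look into dating and sampling before circulating anything.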